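A bond that survives assembly may fail in use, leaving a different surface from the one intended. Consider a medicated skin patch whose silicone adhesive is cured separately, then pressed onto an acrylic drug layer. On peeling, the silicone can stay behind. Curing it directly on the acrylic works better, probably because the liquid anchors before setting. How layers are joined decides what they can later withstand.

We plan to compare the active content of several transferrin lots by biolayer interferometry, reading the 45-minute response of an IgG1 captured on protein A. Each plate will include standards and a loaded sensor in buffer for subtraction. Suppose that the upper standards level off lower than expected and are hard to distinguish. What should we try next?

This assay also relies on a join between layers lasting through use. When such a join gives way, the readout reports missing material along with the intended process. The antibody corresponds to the silicone and protein A to the acrylic, so departing antibody could depress the upper standards and blur differences between lots. Nothing is being peeled, however, and gentler handling is not the remedy.

For some antibodies, antigen binding itself hastens release from protein A. The buffer reference underestimates that loss, and a plateau may be binding offset by shedding. Test the suspicion by following equally loaded sensors in the top standard, unrelated protein and buffer for up to two hours. Look for a raw trace that falls faster than the reference only in transferrin. If you find it, couple the antibody covalently to amine-reactive sensors and rebuild the standard curve.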